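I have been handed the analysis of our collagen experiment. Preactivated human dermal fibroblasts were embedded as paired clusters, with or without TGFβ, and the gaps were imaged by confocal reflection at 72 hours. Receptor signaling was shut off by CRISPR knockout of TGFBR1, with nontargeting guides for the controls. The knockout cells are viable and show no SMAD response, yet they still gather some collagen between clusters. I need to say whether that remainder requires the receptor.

My first question is whether the way we blocked the receptor could itself be producing the remainder. That can happen with receptor kinase inhibitors. LY2109761 suppresses remodeling near 2 µM but can induce it through MEK–ERK at 20 µM, while SMAD stays silent and the cells stay alive. With such a compound, I would want a titration and inhibitor-only wells before interpreting anything.

These cells lost the receptor by knockout, however. There is no inhibitor in the gel and no dose to lower, so the ordinary comparison is right.

I will measure the same size of cell-free region in every gap and average through each stack. For each genotype, I will subtract the signal without TGFβ from the signal with it. The fraction of the response lost is 1 − (knockout increment/control increment), which I will calculate within each independent experiment.

Once I have checked the knockout validation, I can report remodeling above acellular background in those gels as not requiring TGFBR1 under our conditions.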